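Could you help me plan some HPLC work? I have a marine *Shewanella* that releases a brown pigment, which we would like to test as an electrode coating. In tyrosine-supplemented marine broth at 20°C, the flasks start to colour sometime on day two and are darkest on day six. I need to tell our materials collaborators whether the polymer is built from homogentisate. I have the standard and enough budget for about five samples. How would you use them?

Free homogentisate can peak as browning first shows and almost vanish half a day later, while the colour goes on deepening. Day-six broth could therefore test negative even if your polymer is made from it.

Spend one sample on the very first tint, and place the others about 6 and 12 h before and after, using a pilot flask to predict the onset. This timing is borrowed from limited *Aeromonas* work, so your series will check it. Acidify and freeze each cell-free supernatant promptly, then compare it with your standard at 290 nm.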